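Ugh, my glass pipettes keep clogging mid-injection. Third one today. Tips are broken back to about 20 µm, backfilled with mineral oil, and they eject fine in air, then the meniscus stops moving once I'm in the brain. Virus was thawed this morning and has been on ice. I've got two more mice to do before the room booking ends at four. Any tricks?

Most likely tissue or blood is plugging the tip on entry, since it ejects fine in air. For the next mouse, use a fresh pipette, nick the dura, and go slightly past your target before pulling back.

1. Clear the entry. Open the dura with a 30G needle, let any bleeding stop, and rinse away clot and bone dust. Keep the surface wet with saline.
2. Break the tip to about 25 to 30 µm, at an angle if you can, since a slanted opening plugs less easily.
3. Spin the virus for a minute in a benchtop centrifuge and load from the top, leaving any aggregates behind. Thawing this morning and keeping it on ice is fine.
4. Check for bubbles and a loose plunger seal. Air compresses under tissue resistance, so a pipette can work in air and stall in brain. Refill if you see any.
5. Load just before use and park the tip in saline, because virus dries there quickly. Eject a tiny drop immediately before entry.
6. Lower slowly, go 50 to 100 µm past the target, and come back to leave a pocket. Inject at about 50 to 100 nl per minute, then wait five minutes before withdrawing.

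If it stalls, raise it 50 µm and wait a minute. Don't crank up the pressure, since the plug can give way and dump the whole load. If it still won't move, withdraw, wipe the tip with a wet swab and test it in a saline drop. Flow returning after the wipe suggests a plug, while delayed flow or dribbling after you stop suggests air. Oil at the collet means a bad seal.

Pull and oil-fill two spares now, and swap after one failed rescue. A Hamilton syringe with a 33G needle is a workable fallback if your target tolerates a wider track. Note any mice with uncertain volumes so you can check their expression later.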